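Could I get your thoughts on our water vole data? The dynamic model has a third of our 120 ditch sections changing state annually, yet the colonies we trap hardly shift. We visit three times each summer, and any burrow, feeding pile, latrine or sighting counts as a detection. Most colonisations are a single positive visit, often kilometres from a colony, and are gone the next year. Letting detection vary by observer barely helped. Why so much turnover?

Most of that turnover is probably false positives. A standard dynamic model treats every detection as true, so one mistaken record becomes a colonisation and then an extinction. Rat burrows and field vole feeding piles are easily misread, old burrows outlast their occupants, and even a sighting can be a swimming rat. Your observer effect only deals with missed voles, so it wouldn't help.

Check which signs produced the isolated positives, then refit using only fresh latrines and confident sightings. If those records are mostly burrows or feeding piles and turnover collapses, you have your answer. To keep all the data, fit a dynamic model giving each sign its own true and false detection probabilities, since they differ in reliability. Grade individual records by fixed rules: captures, verified fresh latrines and clear sightings within the section are certain, while old droppings, glimpses and the rest are uncertain. Certain records fix a section as occupied that summer, letting the model separate the two rates. If you have few, keep the model simple.

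Some may be real dispersers, since water voles can travel kilometres. If the one-offs include good latrines, try requiring them on two visits and report that as settled occupancy, separately from transient use. Small groups being repeatedly overlooked are less likely, but would show as the same sections flickering on and off.

Next summer, record and grade each sign separately, photograph it with a scale, and revisit new positives within a fortnight. A latrine raft or DNA from droppings should resolve the doubtful ones. Until then, I wouldn't report the one-third figure as population turnover.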